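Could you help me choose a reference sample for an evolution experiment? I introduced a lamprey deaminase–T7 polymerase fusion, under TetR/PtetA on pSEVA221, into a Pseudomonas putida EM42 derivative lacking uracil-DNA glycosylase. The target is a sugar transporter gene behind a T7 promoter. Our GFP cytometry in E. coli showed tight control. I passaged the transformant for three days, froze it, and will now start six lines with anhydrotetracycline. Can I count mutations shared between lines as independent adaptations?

Use the strain from before transformation as your reference, and restart the six lines from separate fresh transformants. Your frozen stock may have been mutating for three days, so shared changes could simply be inherited.

Tight control in E. coli does not guarantee an off state in P. putida. On this low-copy backbone in your lineage, expect nearly full expression without inducer, or about 1-fold induction. Lamprey deaminase without glycosylase is also a strongly mutagenic pairing.

Confirm this with your exact GFP construct, because the evidence is limited and other labs have inducible Tet cassettes, some sharing this name. Measure both hosts with and without 0.5 µM anhydrotetracycline at zero, one and two hours, alongside empty vector. From the medians, take (induced − empty)/(uninduced − empty). A value near one with bright, coincident peaks means continuous expression.

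In that case, date each line from plasmid entry, or retune the regulator if you need a controlled start. Deep-sequence the target in the old stock before drawing conclusions from its descendants.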